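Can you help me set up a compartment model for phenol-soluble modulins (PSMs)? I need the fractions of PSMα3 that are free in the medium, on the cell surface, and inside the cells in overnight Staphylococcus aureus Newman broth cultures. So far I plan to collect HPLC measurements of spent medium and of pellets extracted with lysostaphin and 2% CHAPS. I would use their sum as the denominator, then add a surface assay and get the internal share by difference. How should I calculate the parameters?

Change the inputs before fitting anything. Your cleared pellet extract will recover less PSMα3 than washing the intact cells would. The denominator would be too small, inflating the free fraction, and lysate minus wash would give a negative internal pool. Whether adsorption or degradation is responsible is still open, but the subtraction fails regardless.

Spin 5 ml of culture for 20 minutes at 2,300g and save the medium. Give the undigested pellet a 10-minute vortex in 300 µl of 6 M guanidine hydrochloride, followed by 5 minutes at 20,400g. Prepare both liquids for HPLC and measure them against standards.

Multiply each concentration by its sample volume, allowing for any dilution or concentration. If W is the amount in the wash and M is the amount in the medium, calculate:

Surface share of recovered external PSMα3 = W / (W + M).

W covers only what the wash can extract, and these data do not determine the intracellular amount. Build the model with two measured pools, free and extractable surface PSMα3.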